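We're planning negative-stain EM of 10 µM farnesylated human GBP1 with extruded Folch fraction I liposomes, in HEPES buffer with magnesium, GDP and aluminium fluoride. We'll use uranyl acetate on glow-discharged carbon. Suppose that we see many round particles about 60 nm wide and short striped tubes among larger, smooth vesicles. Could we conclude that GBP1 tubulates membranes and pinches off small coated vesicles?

You would be inferring that an object contains membrane from its shape alone. Proteins that polymerise by themselves often make rings and cylinders, so their free assemblies can resemble the things they might make from a bilayer.

GBP1 polymers look like discs about 59 nm across from above, and like short tubes with layers about 8 nm apart from the side, though stain can shift these sizes. Both your objects fit, so you could be claiming fission by a protein that had hardly bound.

Free polymers beside bare vesicles can be the dominant outcome on Folch, despite its negative charge and even with added phosphatidylserine or PI(4,5)P2. Brain polar extract, or Folch with 25% cholesterol, supports binding. The cause isn't known and experience differs among labs, so check with your own lipids.

Image a reaction without liposomes: if the same objects appear, they need no membrane. Run polar extract as a positive control, looking for a fringe about 28 nm thick around the vesicles. Before calling anything coated, also require a rise in FRET between labelled protein and labelled lipid on activation.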